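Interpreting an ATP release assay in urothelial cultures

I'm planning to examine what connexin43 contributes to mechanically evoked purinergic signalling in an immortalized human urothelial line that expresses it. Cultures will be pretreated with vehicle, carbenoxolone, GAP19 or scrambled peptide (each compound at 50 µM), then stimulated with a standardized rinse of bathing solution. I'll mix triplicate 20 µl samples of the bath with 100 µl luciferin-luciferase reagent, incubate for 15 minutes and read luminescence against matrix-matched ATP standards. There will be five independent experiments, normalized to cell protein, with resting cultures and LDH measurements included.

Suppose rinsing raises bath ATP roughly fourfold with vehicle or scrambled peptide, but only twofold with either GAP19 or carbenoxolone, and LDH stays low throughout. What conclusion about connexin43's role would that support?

Low LDH argues that the rinse releases ATP through a regulated route, with little cell rupture. Carbenoxolone alone could not identify that route, because it also blocks pannexin 1, other connexins and gap junctions. GAP19, however, preferentially inhibits connexin43 hemichannels while largely sparing gap junctions, and its scrambled control has no effect. An off-target explanation would require two unrelated compounds to give the same reduction by some other means, which is much less likely than action on their shared target. Matrix-matched standards account for any direct effect on luciferase.

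With similar resting levels, the evoked increase falls from three times baseline to one times baseline, a reduction of roughly two-thirds. The remainder could reflect incomplete block or another route, such as vesicular release.

The result would support the conclusion that connexin43 hemichannels make a substantial contribution to mechanically evoked ATP release in this line, with roughly two-thirds of the response depending on them under these conditions.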